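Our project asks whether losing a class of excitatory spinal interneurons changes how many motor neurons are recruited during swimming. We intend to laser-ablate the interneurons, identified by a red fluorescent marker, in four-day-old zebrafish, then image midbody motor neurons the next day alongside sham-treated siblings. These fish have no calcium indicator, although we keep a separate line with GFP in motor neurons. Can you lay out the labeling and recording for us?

Load the motor neurons by bathing skinned, otherwise intact muscle in an acetoxymethyl (AM) ester dye. In the midbody at five days, this labels most of the nearby pool. Dissecting to reach the nerves may seem the natural route, but it is unnecessary, and any accidental nerve damage would be a second lesion in an experiment meant to have one.

1. Add 20 µL of 1:4 Pluronic F-127:DMSO to 50 µg of Calcium Green-1 AM. Dilute this 0.25% stock 1:50 for a working concentration of 50 µg/mL.

2. Anesthetize each larva and strip the skin from both sides of the midbody, sparing the fibers beneath.

3. Leave the bare muscle in dye for one hour, then wash thoroughly with zebrafish Ringer's solution. Handle ablated and sham fish identically.

4. Paralyze the larva and rinse out the anesthetic. Image at 20 Hz while recording from a motor nerve, so that you can align calcium signals with swim bouts.

5. In each fish, calculate the fraction of labeled cells that respond, and compare the groups at similar swim frequencies.

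To confirm your technique, run the first three steps with Rhod-2 AM in a few of your GFP larvae. Its activity signals are reportedly weak, but it is easy to distinguish from GFP. In confocal stacks of about three hemisegments, it should fill roughly 85% of marked cells, and only about 5% of filled cells should be unmarked. That Calcium Green-1 behaves identically remains an assumption.

For sparse labeling, the first things to try are new dye and more complete skin removal. For too many stray cells, see whether a lighter touch and longer rinsing help. A genetically targeted indicator is the fallback. Once the overlap looks right, load both experimental groups with Calcium Green-1 and keep their muscle intact.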